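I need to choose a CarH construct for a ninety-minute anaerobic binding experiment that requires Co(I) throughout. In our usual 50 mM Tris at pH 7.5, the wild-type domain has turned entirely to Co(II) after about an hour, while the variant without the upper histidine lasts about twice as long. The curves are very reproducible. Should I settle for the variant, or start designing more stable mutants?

Change the buffer before changing the protein. Both constructs lose Co(I) faster in Tris than in phosphate, so your curves, however reproducible, understate their capacity.

Exchange each thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5. Measure them beside Tris samples, matching pH, ionic strength, temperature, degassing and illumination. Fit the 388 nm absorbance to A(t) = A∞ + ΔA·exp(−kt). With k in reciprocal minutes, exp(−90k) is the fraction left when your experiment ends.

Choose using the phosphate values. Wild type may suffice, but the gain has to be measured, since no general conversion factor is known.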